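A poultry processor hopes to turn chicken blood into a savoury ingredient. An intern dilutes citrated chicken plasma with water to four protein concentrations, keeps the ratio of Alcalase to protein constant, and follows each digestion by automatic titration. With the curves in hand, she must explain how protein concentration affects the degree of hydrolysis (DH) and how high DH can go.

**Can her most dilute run show what the proteins can reach?**

She cannot assume so. Adding water does not reduce the salts and anticoagulant accompanying each unit of enzyme. In bovine plasma, small solutes can remove about a third of measured DH even at low loading, and can mimic substrate inhibition at higher loading.

**What should she do before drawing conclusions?**

She should keep some plasma untreated and dialyse the remainder cold against distilled water through a membrane of about 14 kDa. She should renew the water until its conductivity remains near 1 µS/cm, then measure protein again to set dilutions and enzyme doses. Both preparations should be digested at least at her lowest and highest concentrations.

**How should she interpret the outcome?**

The gap shows the effect of dialysis, which she must measure because the bovine evidence may not transfer to chicken. A slope that disappears should not be credited to protein concentration. Identifying a responsible compound requires adding it back, and untreated results still apply if the factory uses untreated plasma.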